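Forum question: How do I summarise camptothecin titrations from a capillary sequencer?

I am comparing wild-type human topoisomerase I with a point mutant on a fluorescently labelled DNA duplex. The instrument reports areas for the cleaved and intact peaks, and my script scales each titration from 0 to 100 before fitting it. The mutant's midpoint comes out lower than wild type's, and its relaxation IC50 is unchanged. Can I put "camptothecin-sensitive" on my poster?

Best answer: Most people would compare those midpoints first, but each only marks half of that enzyme's own response. A mutant that traps hardly any DNA can have a lower midpoint and a normal IC50, and your scaling hides this.

Return to the peak areas and calculate 100 × cleaved/(cleaved + intact). With enzyme and DNA matched and drug-free activity confirmed, subtract each enzyme's no-drug value from its plateau at saturation. Compare these net heights across replicates. Write "sensitive" only if height and potency are both preserved. A much lower height supports resistance.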